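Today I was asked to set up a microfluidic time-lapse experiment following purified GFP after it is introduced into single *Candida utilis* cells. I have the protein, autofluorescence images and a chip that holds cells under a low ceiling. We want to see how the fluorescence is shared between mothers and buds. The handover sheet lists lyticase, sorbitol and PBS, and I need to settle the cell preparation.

Spheroplasts could burst in my chip and would not bud normally. I don't need them, since Xfect gets far bigger proteins into this yeast with its wall on. My effort belongs in the buffer and harvest time, so I'll use cells below OD600 1 in unsalted 10 mM MES, pH 6.0. I'll titrate GFP around 50 µg, complex it for 30 minutes, load for an hour, wash, and recover in YPD. A no-peptide sample will help reveal surface sticking. I still can't assume that interior fluorescence has escaped endosomes.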